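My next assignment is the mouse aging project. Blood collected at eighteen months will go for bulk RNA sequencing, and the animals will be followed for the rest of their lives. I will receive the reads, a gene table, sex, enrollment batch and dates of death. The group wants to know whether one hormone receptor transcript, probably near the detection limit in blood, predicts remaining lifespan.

My first instinct is to put the supplied column into a Cox model. That assumes another reasonable pipeline would rank the mice much the same way. For the weak gene LHFPL5 in human lung adenocarcinoma and clear cell kidney tumors, that assumption fails, and processing alone can decide whether a survival result scrapes into significance. I can't assume mouse blood does likewise, but I can check.

The most important thing is to fix my choice now. The supplied table will be primary, and I will record that before opening the death dates.

Then I will build a second table with a separate standard workflow. I will keep only mice with both values and full records, take log2(value + 1) wherever that hasn't been done, and center each version and divide it by its standard deviation in those animals. For agreement, I want the Spearman coefficient and the fraction of mice that move between the upper and lower halves.

Both Cox fits get the same mice, adjustment for sex and stratification by batch. My summary will list the two workflows, their hazard ratios per standard deviation, the 95% intervals and both agreement numbers.

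Should the rankings diverge, I will also correlate about 100 similarly faint genes chosen from each table in turn, and 100 strong, variable genes. Trouble in the strong genes sends me back to the sample labels. If those are fine and both faint sets look as bad as mine, low abundance becomes more plausible, and our other faint candidates need comparing too. If mine is worse than almost all of either set, I will examine its annotation and coverage. I won't learn which table is more accurate that way.

Practically interchangeable values will let me give one estimate and a short sensitivity note. Otherwise both go in. I will call matching conclusions robust to these two workflows, and if significance splits, I will stay with the primary estimate and flag its sensitivity to processing.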